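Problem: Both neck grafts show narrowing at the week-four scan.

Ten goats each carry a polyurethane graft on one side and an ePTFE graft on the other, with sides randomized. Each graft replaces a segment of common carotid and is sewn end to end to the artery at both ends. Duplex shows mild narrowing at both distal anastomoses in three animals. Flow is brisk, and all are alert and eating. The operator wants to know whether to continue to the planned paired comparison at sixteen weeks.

Continue the study with routine surveillance, and keep the paired analysis.

Narrowing on both sides of a goat's neck carries a particular danger when the grafts empty into the jugular veins. Either material can then stenose the venous outflow, leaving the head poorly drained and causing brain edema in about a month. That is the reason to prefer a single graft in carotid-to-jugular work. These grafts, however, join artery to artery. Neither jugular has an anastomosis or receives shunted blood, so that reason for giving up pairing is absent.

Proceed as follows.

1. Confirm each finding with a consistent Doppler angle of 60 degrees or less. Record the lumen diameter and the peak systolic velocity at the narrowing and just upstream.
2. Divide the velocity at the narrowing by the upstream velocity, and follow that ratio at the scheduled scans.
3. Keep up the usual daily welfare checks. Refer rapid progression, loss of flow or any neurological sign to the veterinarian, as after any carotid surgery.
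4. At explant, section both anastomoses and the middle of each graft to distinguish neointimal growth from thrombus.
5. Subtract the ePTFE lumen loss from the polyurethane lumen loss within each goat, and report the mean difference with its confidence interval. For open versus occluded outcomes, use an exact McNemar test, bearing in mind that ten pairs give little power.
6. Account for all twenty grafts, including those in any animal removed early.

Even for jugular shunts, the evidence for the drainage hazard is limited, and laboratories report different experiences. You can check drainage in your own animals by viewing both jugulars during the next scheduled scan. The present finding is a question of arterial patency and calls for no redesign.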